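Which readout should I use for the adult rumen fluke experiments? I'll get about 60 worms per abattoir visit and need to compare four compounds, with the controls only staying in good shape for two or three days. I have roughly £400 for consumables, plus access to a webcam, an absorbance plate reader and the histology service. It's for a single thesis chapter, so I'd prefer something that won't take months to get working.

Use webcam motility as your main readout. It's nearly free and lets you follow each worm over time, which matters with only 60.

- Transport the flukes at 37°C, wash them and keep one active worm per well in 12-well plates, with about 3 to 4 mL of RPMI containing HEPES and antibiotics. Renew medium and compound daily.
- Use six groups of ten: four compounds (try 50 µM if soluble), matched DMSO at 0.5% or less, and oxyclozanide as the positive control.
- Film for two minutes at 0, 2, 6, 24 and 48 hours, with the camera fixed, backlighting and autoexposure off. Keep plates warm, since cooling mimics paralysis.
- Measure frame-to-frame pixel change in Fiji, relative to each worm's baseline and the controls.
- Finish with a few hours in drug-free medium to check recovery.

Aim for three independent collections, then use later visits for dose responses on the best compounds.

Also score movement blind from 0 to 3, including response to a gentle prod. Rumen flukes can be sluggish, and this is a respectable fallback if the video proves noisy.

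Report the results as motility inhibition, since a completely still fluke may be paralysed but alive. To claim killing, you'd need an independent viability test, such as fluorescein diacetate and propidium iodide staining. That suits juvenile liver flukes but may not suit thick adults, so check it on live and heat-killed worms first.

Histology on two or three worms per group adds evidence of tegument damage, but get a price first and fix controls alongside them in buffered formalin. I'd skip absorbance assays such as MTT, because worm size and rumen microbes confound them.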